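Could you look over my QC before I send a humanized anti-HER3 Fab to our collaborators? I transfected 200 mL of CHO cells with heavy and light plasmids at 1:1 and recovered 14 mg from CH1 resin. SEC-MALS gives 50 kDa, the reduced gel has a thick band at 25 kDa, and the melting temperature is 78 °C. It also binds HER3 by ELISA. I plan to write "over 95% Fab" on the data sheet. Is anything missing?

A disulfide-linked pair of Fd chains (VH-CH1) looks like Fab by CH1 capture, SEC-MALS, gel and melting temperature. Certain humanized heavy chains evade BiP and are secreted that way even when you supply light chain. Your ELISA shows that some Fab is present, but nothing yet shows that it is the majority.

Before shipping, get a non-reduced intact LC-MS run. Match the peaks to predicted Fd–light, Fd–Fd and light–light masses, with modifications included and 2 Da subtracted per disulfide. If only Fd–light appears, this concern is settled.

If you find Fab and Fd–Fd alone, separate the reduced chains and determine their calibrated molar Fd:light ratio, R. Your dimer fraction is (R−1)/(R+1), and you should assume that portion is inactive. Then transfect again, trying five times as much light-chain plasmid as heavy. A light-chain affinity column ought to rescue the present batch, though that is reasoning rather than a demonstrated fix. Either way, repeat the intact mass and binding tests.

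Meanwhile, replace the percentage with "consistent with Fab, Fd homodimer or a mixture."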